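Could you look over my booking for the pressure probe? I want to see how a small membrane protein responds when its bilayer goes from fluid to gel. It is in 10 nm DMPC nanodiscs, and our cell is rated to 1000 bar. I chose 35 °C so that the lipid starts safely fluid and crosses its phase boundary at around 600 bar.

That run could suggest that your protein ignores gelation when most of its lipids never gelled. An embedded protein disrupts chain packing and can postpone the transition by 600–650 bar, as though the melting temperature had dropped by 10 °C.

Estimate the midpoint in bar as 60 × (T − 25) + 600–650, with T between 25 and 35 °C. Your choice gives at least 1200 bar, beyond the cell's rating. Work near 25 °C instead, where loaded discs should still start fluid and cross over near 600 bar.

The offset is uncertain for a new protein, even in sign, so measure it. Collect proton spectra of loaded and empty discs every 100 bar, waiting 15 minutes each time, and locate the sigmoidal drop in acyl-chain intensity. Cool if the signals stay strong, and warm if they start weak. Confirm that warming raises the midpoint and that a low-melting unsaturated analog removes it.

Label phases from the loaded curve. Even above its transition, simulations suggest that two lipid shells around the protein remain fluid-like.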